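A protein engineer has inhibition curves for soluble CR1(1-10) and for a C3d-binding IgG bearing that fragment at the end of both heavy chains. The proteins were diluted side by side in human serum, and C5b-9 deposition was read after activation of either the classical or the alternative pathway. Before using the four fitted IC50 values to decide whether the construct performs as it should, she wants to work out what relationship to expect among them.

Begin with what sets an IC50. Suppose half inhibition requires a concentration M of free monomer. A fusion at molar concentration F supplies 2F units. If these act independently, half inhibition occurs at 2F = M, so R = M/F = 2.

Independence is the weak assumption. Binding one unit to a surface holds its partner close to that surface. Let g be the resulting gain per unit. Then 2gF = M, and R = 2g.

Alternative-pathway convertases assemble on clustered C3b, which offers the partner a second site. Expect g of roughly 3-6, giving R of about 6-12. Classical convertases are built on C4b and appear to benefit little, so g stays near 1 and R near 2. The values of g are empirical, and avidity is their inferred explanation. A single-CR1 fusion and an untargeted bivalent Fc fusion can test it.

She should therefore calculate R separately for each pathway, in moles of intact protein, and compare each with its own expectation. An alternative-pathway R near 2 means the gain is missing and calls for a clipping check.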